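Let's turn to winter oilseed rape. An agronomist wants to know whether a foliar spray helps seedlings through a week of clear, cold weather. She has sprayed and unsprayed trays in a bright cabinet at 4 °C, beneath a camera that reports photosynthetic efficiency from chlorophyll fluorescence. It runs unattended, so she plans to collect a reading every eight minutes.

What does a seedling experience during that reading? It gets a flash strong enough to saturate photosystem II. Add up the flashes and the extra light looks negligible. Yet in cold, brightly lit Arabidopsis, measuring more than once an hour can cause substantial inhibition, perhaps because damage outpaces repair. She might end up testing whether her spray protects against her camera.

So she should start with readings 60 minutes apart. If she darkens the trays to watch quenching relax, she should stop at about two minutes, because longer darkness can be another stress.

Now, the evidence is only an informal observation, and rape may have a different limit. How does she find out? Within each spray treatment, she keeps some seedlings in the same cold and light but measures them only before dawn. She compares their maximum efficiency, Fv/Fm, with the hourly group's every morning, and their efficiency in the light once at the end. If the hourly group is worse, she measures less often. To go faster, she first needs a week-long pilot showing that her flashes do no harm at that rate.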